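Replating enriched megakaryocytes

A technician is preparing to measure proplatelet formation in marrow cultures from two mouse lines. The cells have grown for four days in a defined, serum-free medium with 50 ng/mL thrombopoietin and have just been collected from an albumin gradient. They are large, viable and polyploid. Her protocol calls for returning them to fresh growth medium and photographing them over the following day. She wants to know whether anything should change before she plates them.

Return the cells to fresh growth medium as planned.

A change of medium matters when mouse megakaryocytes have been matured in serum. Putting those cells back into serum after enrichment lowers the proportion that form proplatelets within 24 hours. Moving them immediately to serum-free DMEM raises it, apparently by holding them in G1, the phase in which nearly all proplatelet formation occurs. Marrow cells then respond even without hirudin, which they usually require in serum. This technician's medium contains no serum, so there is none to withdraw, and her cells have already matured well.

1. Wash the enriched cells gently in growth medium to remove the gradient solution.
2. Resuspend them promptly in warm growth medium, using the same thrombopoietin concentration for both lines.
3. Count the viable megakaryocytes and plate equal numbers, sparsely enough that each extension can be traced to its cell.
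4. Photograph the same fields every hour for 24 hours.
5. At each time point, calculate 100 × proplatelet-bearing megakaryocytes / all megakaryocytes.
6. Record viability and total cell numbers alongside this figure. A line that loses more round cells will otherwise seem more productive than it is.
7. Stain representative wells to verify that the scored extensions are beaded and rich in tubulin.
8. Repeat with at least three independent preparations from each line.

If the laboratory later adopts a growth medium containing serum, the replating step should be reconsidered. The support for withdrawal comes from one laboratory, and findings elsewhere are mixed, so she should then check it by dividing enriched cells between media with and without serum. For the present cultures, the existing protocol is appropriate.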